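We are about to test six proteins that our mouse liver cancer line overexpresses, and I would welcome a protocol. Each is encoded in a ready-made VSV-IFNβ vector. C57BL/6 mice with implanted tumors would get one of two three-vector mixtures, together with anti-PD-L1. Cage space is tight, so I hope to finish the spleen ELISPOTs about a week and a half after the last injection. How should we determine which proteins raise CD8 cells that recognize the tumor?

Reserve the cages for roughly three more weeks. Each vector in your mixtures gets only about a third of a full dose, and at that level a slowly developing anti-tumor response can be invisible on day 10 yet measurable on day 30. The known case is Lcn2, in the same kind of system as yours. Expect early negatives even with anti-PD-L1, so finishing on your date could mean rejecting a protein that works.

**Fix the calendar first.** Allocate mice now to a harvest around 30 days after the last injection. That is your decision point, although it may not be the maximum. Start therapy soon enough after implantation that controls get there within humane limits. Track all deaths, because testing only the survivors can make responses look larger.

**Equalize the doses.** Use 3 × 10^6 pfu of each vector, making 9 × 10^6 pfu per mixture.

**Run two control groups.** One receives 9 × 10^6 pfu of an irrelevant-antigen vector with identical antibody treatment. The other receives only anti-PD-L1. Harvest both alongside the test mice.

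**Set up the plates.** Purify CD8 cells and run a 48-hour IFNγ ELISPOT against your liver cancer line. Unstimulated wells give the background, while an unrelated tumor line and peptides from each protein show what is being recognized.

**Score the responses.** Net spots per million equal (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Advance candidates that rise above the irrelevant-vector group.

**Revisit the negatives.** Give each one individually at the full 10^7 pfu, with a control vector at that dose.

**Measure benefit separately.** Compare the successful antigens with antibody alone in a tumor-control experiment, since T cell recognition does not guarantee longer survival.

To fit your rack, run the two mixtures one after the other, each with its own controls, and keep the day 30 harvest for both.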